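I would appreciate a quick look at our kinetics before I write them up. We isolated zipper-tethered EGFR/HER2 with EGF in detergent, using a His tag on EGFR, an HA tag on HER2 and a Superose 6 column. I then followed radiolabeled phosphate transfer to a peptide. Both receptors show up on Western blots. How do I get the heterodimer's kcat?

Ordinarily you would divide Vmax by dimer concentration, but that also counts any surviving EGFR homodimers. Limited evidence suggests they can approach half the pool.

Determine the EGFR:HER2 molar ratio, R, by quantitative mass spectrometry, and measure homodimer turnover under matched conditions. If these are the only two species and they act independently, the heterodimer fraction is f = 2/(R + 1), and its kcat is [k_obs − (1 − f) × k_homo]/f.

For comparison, swap EGFR's dimerization arm for a flexible linker, which undermines homodimers while preserving HER2 binding and phosphorylation. Verify that preparation's composition too.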